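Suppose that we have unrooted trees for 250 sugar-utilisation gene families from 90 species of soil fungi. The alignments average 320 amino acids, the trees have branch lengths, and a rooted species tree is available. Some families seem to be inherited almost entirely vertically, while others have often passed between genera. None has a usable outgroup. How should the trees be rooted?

These histories disagree with their reference tree, some of them extensively. A method that chooses the starting point needing the cheapest set of explanatory events can struggle with such disagreement, possibly because a cheap, flexible event lets wrong starting points fit too.

Here that method would be parsimonious reconciliation, and the flexible event is horizontal transfer. In prokaryotic families, heavy transfer drives its roots toward the tips, and errors in the gene tree reduce its accuracy further. We should suspect the same in fungi, where a recently acquired gene could then pass for the earliest branch of its family.

Begin by rooting every tree by minimal ancestor deviation (MAD), which uses branch lengths and works best when rates are roughly clocklike. Reconcile the rooted trees with the species tree, and count transfers per leaf. Up to roughly 0.05, or 0.1 for nearly error-free trees, reroot by reconciliation with loss, duplication and transfer costs of 1, 2 and 5. Do not make transfers cheaper because they are common: in prokaryotes, 5 roots better than the default 3 even then. Above the threshold, keep the MAD root. Since these limits are borrowed, test both methods on families simulated along the fungal tree, whose true roots are known.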